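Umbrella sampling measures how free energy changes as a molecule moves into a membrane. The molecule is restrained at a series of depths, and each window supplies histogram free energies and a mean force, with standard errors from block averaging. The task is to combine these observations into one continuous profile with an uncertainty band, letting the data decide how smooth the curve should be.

The usual Gaussian process fit fixes its noise at the sampling variances, which assumes that sampling explains every residual. Residuals also contain kernel mismatch, so the learned length scale can collapse as the curve chases them. Longer runs do not remove this mismatch.

Instead, write the observation covariance as C = K + blockdiag(σf²I, σd²I), where K is the joint kernel covariance of values and derivatives. All histogram values share σf, and all forces share σd. Infer both together with the kernel's amplitude and length scale, expecting them to exceed the block errors.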